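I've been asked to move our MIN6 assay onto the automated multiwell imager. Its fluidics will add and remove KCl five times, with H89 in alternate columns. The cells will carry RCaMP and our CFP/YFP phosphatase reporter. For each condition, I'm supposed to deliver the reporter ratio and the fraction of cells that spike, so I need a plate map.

Automation won't change what H89 does in KCl-pulsed MIN6 cells: RCaMP goes flat while spiking continues. A script reading the red channel would label active cells as silent.

I need wells containing RCaMP plus the higher-affinity YC-Nano50. That sensor is also CFP/YFP, so those wells can't contain the phosphatase reporter. I'll give them two rows spanning the treated and untreated columns and run one fluidics program throughout. Once I've seen both indicators follow the untreated pulses, I'll calculate the spiking fraction from YC-Nano50 in those rows.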